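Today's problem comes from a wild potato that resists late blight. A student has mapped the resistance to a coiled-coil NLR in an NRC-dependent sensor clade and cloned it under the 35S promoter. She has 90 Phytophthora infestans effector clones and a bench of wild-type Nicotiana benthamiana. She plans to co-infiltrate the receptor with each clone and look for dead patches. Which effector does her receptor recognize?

On those plants, every patch might die. A foreign sensor can switch on N. benthamiana's own NRC helpers without any effector, and a weaker promoter may not stop it. She should first infiltrate the sensor alone into wild-type and nrc2/3/4 knockout leaves. If only wild type dies, she should replace the helpers. In the knockout, she tests wild potato NRCs for one that stays quiet with her sensor yet supports a known sensor and effector pair. She then co-delivers that helper, her sensor and each effector. Remember that the knockout is essential, because adding a helper removes none of the resident ones.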